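Botanists naturally expect a reporter addressed to the endoplasmic reticulum to remain in the cell that made it. With mCherry in roots, however, a fraction stays free and enters adjoining cells, creating a halo that resembles weak gene expression.

In animal imaging, radioactive metal escapes from dying tracer-labelled cells and lodges in bone, suggesting that the cells went there. Both labels remain visible after leaving home.

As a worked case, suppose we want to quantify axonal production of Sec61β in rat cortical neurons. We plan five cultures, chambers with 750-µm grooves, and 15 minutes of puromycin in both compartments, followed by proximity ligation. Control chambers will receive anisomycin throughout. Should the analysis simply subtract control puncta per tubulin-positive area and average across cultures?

That calculation equates being found somewhere with being made there, which overcounts wherever a rich source can supply a poor one. The cell body is the bright root cell, and the axon may be its halo. Anisomycin silences both, so subtraction leaves any imported signal in the estimate.

The labelling must change first, because puromycin confined to cell bodies can generate axonal signal 750 µm away within 15 minutes. Its size for this target needs measuring. Pulse axons alone to obtain density A, checking for unlabelled cell bodies. In sister chambers, pulse cell bodies alone for axonal density S. Obtain background B from inhibitor-pretreated axons. Keep each pulsed side at the lower volume. Compare A with B, and report (S − B)/(A − B) as a rough crossover index. Do not subtract S from A, whose cell bodies were never labelled.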